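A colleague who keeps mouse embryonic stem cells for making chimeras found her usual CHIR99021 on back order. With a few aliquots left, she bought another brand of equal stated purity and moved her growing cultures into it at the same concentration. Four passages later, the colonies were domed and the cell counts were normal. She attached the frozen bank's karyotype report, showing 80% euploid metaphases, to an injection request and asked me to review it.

The report describes cells that never met the new inhibitor, so I advised holding the request. In rat ES cells, changing CHIR99021 supplier can roughly double aneuploidy, or worse, within some three passages, despite matching labels and healthy growth. Whether mouse cells respond likewise is unestablished, but aneuploidy reduces germline transmission, so it is worth checking.

She should leave the bank frozen apart from one vial and divide that between the two brands, using her remaining aliquots and keeping everything else identical. After at least three two-day passages, someone blind to brand should score about 55 G-banded metaphases from each.

For euploid proportions p among n metaphases, the loss is p_old − p_new, give or take 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. The brand passes if the cells meet the injection threshold and this interval rules out an unacceptable loss. A borderline result needs more metaphases. If it fails, she must restart from unexposed cells in the original brand, because changing the medium back will not restore lost chromosomes. Whatever she injects needs its own karyotype.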